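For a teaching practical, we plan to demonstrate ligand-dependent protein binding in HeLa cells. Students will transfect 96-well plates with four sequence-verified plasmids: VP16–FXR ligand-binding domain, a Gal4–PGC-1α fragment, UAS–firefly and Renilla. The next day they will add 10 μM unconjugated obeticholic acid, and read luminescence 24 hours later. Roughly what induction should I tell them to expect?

Many people would ask whether HeLa cells need a bile acid transporter, but this unconjugated compound gets in without one. What catches my eye is that your list contains only half of a natural protein pair. One subunit often shapes or completes the surface that another presents. Certain nanobodies, for example, recognise histones H2A and H2B together but neither alone, so testing the histones singly excludes the true target.

Your absent half is RXR. Its pairing with FXR is coupled to ligand and coactivator binding, and the cells' own supply is probably too small for overexpressed FXR. Your students would conclude that a real interaction doesn't exist.

As written, expect about 1-fold, meaning no apparent induction. Even this potent agonist needs added RXR to show PGC-1α recruitment here, although Gal4 takes care of binding DNA. Include about 5 ng of RXRα plasmid per well, carrying neither Gal4 nor VP16, alongside 5 ng of each fusion. Before the class, titrate it at constant total DNA and keep the lowest dependable dose. There is no standard gain to quote, so give students the figure from that rehearsal.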